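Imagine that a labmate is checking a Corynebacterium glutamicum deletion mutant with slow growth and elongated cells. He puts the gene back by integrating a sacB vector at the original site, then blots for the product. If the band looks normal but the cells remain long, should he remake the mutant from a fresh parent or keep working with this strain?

Starting over would be premature, because a normal band does not establish function and an integrant is not a restored locus. Pseudomonas aeruginosa parB integrants can blot normally yet keep segregation and motility defects that completing the exchange removes. That failure comes from one unquantified observation and may not apply to Corynebacterium, so he should check. He should select the second crossover on sucrose, verify the wild-type locus by PCR and sequencing, and measure growth and cell length beside parent, mutant and integrant. He should suspect the background only if that revertant stays abnormal.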